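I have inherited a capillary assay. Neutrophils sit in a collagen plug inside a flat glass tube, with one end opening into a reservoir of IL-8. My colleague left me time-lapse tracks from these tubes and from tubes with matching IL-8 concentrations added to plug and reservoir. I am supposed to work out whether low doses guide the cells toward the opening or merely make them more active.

My first thought is to subtract the matched tubes. But what do I know about their free IL-8? If the collagen holds some, the reservoir is effectively richer, and my control attracts cells in the same direction as my test. Half a micron per minute of drift would cost only a tenth of a 5 µm/min response, but half of a 1 µm/min response. Low doses are where I can least afford that.

So I need different references for direction and speed.

1. For every donor, I will fill tubes with IL-8 in the reservoir only, nowhere, in both places, and in the plug only.
2. I will keep one frame interval and embed stationary beads, since jitter inflates speed and sparse frames miss turns. A pilot will fix one analysis window, because the response may fade within minutes.
3. With x increasing toward the opening, I will compute v = mean(Δx)/Δt, s = mean(step length)/Δt, and the index v/s.
4. After confirming that v without IL-8 is near zero, I will take v(reservoir only) − v(nowhere) as chemotaxis, with a confidence interval across donors.
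5. The matched tubes will give me chemokinesis, s(both) − s(nowhere).
6. I will list v(both) on its own. If it is positive, subtracting it gives a conservative estimate, and finding no difference cannot rule out guidance.
7. Plug-only tubes should give negative v. I do not expect a mirror image, as those cells meet IL-8 earlier.
8. Resting cells barely move, so they cannot expose artifacts of crawling. I will randomly rotate stimulated tracks about their origins, away from the walls and opening, and check that the real v exceeds the rotated values.

The evidence for such drift comes from a single droplet system, and consumption or edge effects might contribute. If my matched tubes show none, I can reasonably subtract them.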